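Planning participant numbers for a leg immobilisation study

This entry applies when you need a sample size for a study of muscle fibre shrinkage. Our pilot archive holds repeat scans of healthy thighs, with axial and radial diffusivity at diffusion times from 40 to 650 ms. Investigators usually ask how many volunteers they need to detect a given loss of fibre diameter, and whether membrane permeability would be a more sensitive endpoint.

1. Fit the random permeable barrier model freely to each volunteer's region-averaged radial diffusivity. Averaging steadies free diffusivity D0, time scale τ and membrane density ζ.
2. Divide D0 by mean axial diffusivity above 50 ms, then fix D0 at the cohort ratio times each axial mean. Expect roughly 0.9, but verify this single-scanner figure. This step matters most, because unscaled axial diffusivity probably understates diameter and overstates permeability, distorting the power calculation.
3. Bound τ near the regional values, usually 350–750 ms, to reduce scatter.
4. Take each voxel's median best match across 100 random dictionaries of 1,000 curves (ζ 0.1–3, independent matched noise). Calculate diameter as 2√(D0·τ)/ζ.
5. Compare with random parameter draws and the regional free fits, because uninformative fits can look realistic and repeatable.
6. Calculate sample size from the variability of between-scan diameter differences. Repeat with D0 shifted ±10% to expose its influence.
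7. Reject permeability, √(D0/(4τ)), as an endpoint. Its narrow spread comes from D0 and the τ bounds, and would promise false sensitivity.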